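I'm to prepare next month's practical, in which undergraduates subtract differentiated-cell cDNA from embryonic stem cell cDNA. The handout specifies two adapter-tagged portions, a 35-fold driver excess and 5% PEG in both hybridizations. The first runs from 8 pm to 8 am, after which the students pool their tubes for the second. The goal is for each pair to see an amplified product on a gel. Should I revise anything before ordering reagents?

With stem cell cDNA, constant 5% PEG leaves no amplifiable library when the first hybridization runs beyond about 18 hours. For a step that long, I'd raise PEG to 15% at pooling.

Ours lasts 12 hours, comfortably inside the limit, so 5% throughout will work. Enrichment will be weaker than with a long first step and added PEG, but the students only need a product to look at. I'll have them pool at 8 am, finish the second hybridization and amplify as written. The handout stays as it is, and I'll order the usual reagents.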